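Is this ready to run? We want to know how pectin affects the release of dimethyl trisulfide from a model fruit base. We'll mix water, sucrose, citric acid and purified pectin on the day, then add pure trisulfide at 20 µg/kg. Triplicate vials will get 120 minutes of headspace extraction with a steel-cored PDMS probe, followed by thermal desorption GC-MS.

Best answer: Sulfur compounds on a metal-cored sampler made me pause, since equipment that reacts with a sample can manufacture the very substance being measured. With real fruit, these probes can miss methanethiol, even with carbon in the coating, and may exaggerate trisulfide, possibly by oxidising the thiol on steel. Labs disagree about this, so people analysing fruit should check with a thiol-only spike.

That route needs a thiol to feed it, though, and your ingredient list has none. The trisulfide you add is the only sulfur volatile going into the vial. You have no methanethiol to lose or convert, and so no need for the thin film and glass-jacketed stir bar used to recover it.

Go ahead with the PDMS probe for 120 minutes. For stable sulfides it is adequate, and often more repeatable.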